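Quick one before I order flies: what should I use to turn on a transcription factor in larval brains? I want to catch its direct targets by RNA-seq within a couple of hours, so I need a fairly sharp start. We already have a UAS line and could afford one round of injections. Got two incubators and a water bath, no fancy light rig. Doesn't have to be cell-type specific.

Use your injection round to put the tagged coding sequence directly under the hsp70 promoter, at an attP site such as attP40 or attP2. A water bath then gives you protein within about an hour. Your UAS line with Gal80ts or GeneSwitch generally takes several hours to ramp up, which blurs direct and secondary targets.

1. Put staged larvae in thin-walled tubes with a little moist food, submerge at 37 °C for 20 to 30 minutes, and return them to 25 °C.
2. Pilot with a western or brain staining to find when protein appears. Keep stocks at 18 °C to limit leakiness.
3. Collect before the shock and at roughly 30, 60 and 120 minutes afterwards, with three or four replicates of about 20 brains.
4. Shock the landing-site strain identically and collect at every time point, since heat itself changes many transcripts.
5. Use rRNA-depleted libraries, because intronic reads reveal new transcription earliest.

Early responders are only candidate direct targets, so use the tag for CUT&RUN to check binding.

If your targets might overlap the stress response, inject an oestrogen receptor ligand-binding domain fusion instead and add 4-hydroxytamoxifen to explanted brains, though the fusion needs validating. Meanwhile, order hs-GAL4 to pilot with your UAS line. It adds a lag, but you can start after one cross.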